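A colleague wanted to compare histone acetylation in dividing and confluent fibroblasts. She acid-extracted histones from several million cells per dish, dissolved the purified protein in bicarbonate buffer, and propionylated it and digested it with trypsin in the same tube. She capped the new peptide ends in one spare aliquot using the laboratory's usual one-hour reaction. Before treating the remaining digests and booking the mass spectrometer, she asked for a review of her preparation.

Her usual reaction is the right choice. The point to consider when labeling N-termini with phenyl isocyanate (PIC) is where the peptides came from. Peptides extracted from gel pieces are incompletely labeled by a 1% stock in 60 minutes, so their signal divides between two forms and rare marks can be missed. Those samples call for a 5% stock and 90 minutes. Her histones, however, were purified and digested in solution without ever entering a gel. Nothing shows that such clean digests need the stronger conditions.

She should finish the batch as follows.

1. Have each digest in 10 µl of roughly 100 mM triethylammonium bicarbonate at pH 8.5. Keep formic acid out at this stage, because it impairs labeling.
2. Make fresh 1% (v/v) PIC by adding 1 µl to 99 µl of acetonitrile. Work in a fume hood, since PIC is toxic by inhalation.
3. Add 3 µl to each digest, giving about 21 mM PIC, and incubate for 60 minutes at 37 °C.
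4. Acidify with 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
5. Separate the now more hydrophobic peptides, starting with a 50-minute gradient of 10–45% solvent B, which is 80% acetonitrile with 0.1% formic acid.

The spare aliquot can serve as her ordinary quality check. She should search it with N-terminal PIC (+119.0371 Da) as a variable modification, because a fixed setting would hide failures. For several abundant peptides, she can then divide the labeled area by the combined labeled and unlabeled areas. This is only a comparative index, since the forms ionize differently and short unlabeled peptides may go undetected. Substantial unlabeled signal would be a reason to check pH and reagent freshness first. Her protocol can go ahead as written.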